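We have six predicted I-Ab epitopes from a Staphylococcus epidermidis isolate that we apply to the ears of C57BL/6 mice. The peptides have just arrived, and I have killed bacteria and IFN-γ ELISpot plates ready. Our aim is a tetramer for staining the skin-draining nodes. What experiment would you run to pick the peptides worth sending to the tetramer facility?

Most people would inject the bacteria and recall with peptides. That can miss usable epitopes, probably because each attracts only a sliver of the response.

Reverse the order. Immunize one group per peptide, with adjuvant, to expand the rare cells. On day 12, culture their CD4 cells with irradiated naive splenocytes, adding whole killed bacteria to some wells and peptide to others. The bacterial wells test natural processing. Subtract no-antigen counts, and advance peptides only when both responses exceed those of adjuvant-only mice. Then confirm each tetramer after ear colonization.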